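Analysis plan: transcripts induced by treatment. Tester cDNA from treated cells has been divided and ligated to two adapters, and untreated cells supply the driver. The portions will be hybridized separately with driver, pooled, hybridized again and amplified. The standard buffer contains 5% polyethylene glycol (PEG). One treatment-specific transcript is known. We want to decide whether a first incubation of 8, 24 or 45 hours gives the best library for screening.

Two of the proposed durations exceed roughly 18 hours, yet nothing accelerates the second hybridization. By then reassociation has almost stopped, and pooling alone may create too few dual-adapter hybrids to amplify. Varying time alone could therefore make us discard the durations that subtract best.

We will cross each duration with two second-step conditions, 5% and 15% PEG. The higher level restarts annealing by increasing effective strand concentration. It requires 2.5 µl of 55% stock per 10 µl of pooled sample. All pools will incubate for 24 hours at 68 °C without renewed denaturation.

The first endpoint is whether nested PCR yields product. Blank reactions will count as failures, since additional cycles are an unreliable remedy. For the rest, quantitative PCR will compare library with starting cDNA. The known transcript should rise, while abundant and rare shared transcripts should settle at similarly low, detectable levels.

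We will select the most enriched combination that amplifies reliably. The 18-hour boundary has narrow support, and this design will show whether it fits our material.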